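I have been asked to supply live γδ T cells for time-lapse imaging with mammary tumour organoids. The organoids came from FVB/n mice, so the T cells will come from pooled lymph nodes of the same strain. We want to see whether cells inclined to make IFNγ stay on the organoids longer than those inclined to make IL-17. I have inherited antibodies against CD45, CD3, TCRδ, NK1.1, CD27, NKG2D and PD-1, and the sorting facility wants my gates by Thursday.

My first thought is NK1.1, but that habit comes from C57BL/6J mice, where it favours CD27⁺, IFNγ-biased cells. In FVB/n lymph nodes, as in lung, it is higher on CD27⁻, IL-17-biased cells. I could get a lovely stain and film the wrong population. NKG2D won't rescue me, since it favours CD27⁻ cells in both strains.

So I'll gate live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes and split them on CD27, using a fluorescence-minus-one control to place the line. All CD27⁺ cells go into the IFNγ-biased tube, whatever their NK1.1 signal, and CD27⁻ cells become the comparison. Demanding both markers would cost me scarce cells for no established gain.

The evidence for this reversal is limited, so I'll plot NK1.1 against CD27 in our own nodes first. CD27 also only enriches, and some negative cells may make IFNγ. Before we image anything, I'll give spare cells from each tube three hours with PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A.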